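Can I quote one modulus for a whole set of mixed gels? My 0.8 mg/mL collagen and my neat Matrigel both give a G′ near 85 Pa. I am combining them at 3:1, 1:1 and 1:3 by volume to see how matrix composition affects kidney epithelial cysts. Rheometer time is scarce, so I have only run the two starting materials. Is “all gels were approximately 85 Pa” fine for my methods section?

No. Expect roughly unchanged stiffness at 25% Matrigel, but gels softer than either ingredient at 50% and 75%. Mixing thins both networks, and halving collagen cuts its G′ about four- to eightfold. Fibrils become sparse and poorly connected, and diluted Matrigel cannot make up the loss. This pattern rests on limited evidence, so run each blend in triplicate at 1 Hz and 1% strain after 30 minutes at 37 °C. Wherever G′ drops, you cannot attribute cyst differences to composition alone.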